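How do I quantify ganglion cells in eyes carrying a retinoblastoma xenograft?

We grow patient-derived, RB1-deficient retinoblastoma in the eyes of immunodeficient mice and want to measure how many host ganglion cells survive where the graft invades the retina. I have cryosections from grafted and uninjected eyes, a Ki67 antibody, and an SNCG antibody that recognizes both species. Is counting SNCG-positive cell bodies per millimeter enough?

It could hide real neuron loss. Human retinoblastoma cells resemble cone precursors and can express SNCG, so invading tumor may be counted as surviving, or even dividing, ganglion cells. Adding GAP43 is an uncertain fix because the tumor can transcribe it too. Outlining the graft on another slide will not resolve mixed cells.

Stain DAPI, SNCG, Ki67 and a cone marker together. RXRγ labels some normal ganglion cells, so check uninjected eyes and try CRX or OTX2 if necessary, confirming that the graft is labeled.

Use z-stacks to match SNCG cytoplasm to its nucleus. Count SNCG-positive, cone-negative cells per millimeter as candidate neurons, keep double positives separate, and score Ki67 in each group. Double positives divided by all SNCG-positive cells gives your contamination. If that is high, test RBPMS.

The evidence is mainly from human organoids and the scheme is not benchmarked, so check your assignments with a human-specific nuclear antibody. Do not extend this explanation to tumors arising from mouse retina, where interneurons themselves can proliferate.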